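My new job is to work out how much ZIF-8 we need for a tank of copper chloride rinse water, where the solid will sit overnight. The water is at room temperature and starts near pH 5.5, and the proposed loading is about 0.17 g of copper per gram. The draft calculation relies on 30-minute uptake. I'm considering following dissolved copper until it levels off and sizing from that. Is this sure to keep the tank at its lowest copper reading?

No. Longer sampling reveals release but does nothing to prevent it. I still need it, because ZIF-8 can take up copper and then let some go. Half-hour uptake can be roughly 20–30% above the equilibrium value, in which case I'd order too little solid and miss our limit by morning. Findings vary among labs, so our own water has to settle the question.

I'll set up three jars and a blank without solid, recording pH and promptly filtered copper at 10, 20, 30, 75 and 120 minutes and at 24 hours. Should copper rise beyond the spread among jars, I'll refilter a late sample more finely to rule out particles. If it hasn't leveled off, I'll keep sampling.

The steady concentration C gives q = (C₀ − C)V/m, using the starting concentration, jar volume and initial solid mass. Dividing the copper mass we must remove by q gives a provisional dose. Changing the dose may well change the behavior, though. I'll rerun the jars at that dose and order only once the overnight concentration meets our limit.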